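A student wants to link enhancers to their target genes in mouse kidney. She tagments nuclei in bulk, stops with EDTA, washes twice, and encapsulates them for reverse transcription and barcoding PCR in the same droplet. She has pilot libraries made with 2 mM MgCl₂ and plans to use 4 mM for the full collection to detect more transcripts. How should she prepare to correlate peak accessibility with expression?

**What could weaken her links?**

Higher magnesium recovers more RNA but lowers the ATAC fraction of reads in peaks (FRiP). Tn5 and free adapters apparently survive washing, then cut released DNA and prime background amplification.

**What should she change?**

She should keep 4 mM and, before encapsulation, add 1 µM unamplifiable decoy duplex to bind Tn5, plus 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. These are final droplet concentrations.

**When can she scale up?**

She can proceed once split nuclei, compared at matched depth, give FRiP near the 2 mM value with the RNA yield of 4 mM.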